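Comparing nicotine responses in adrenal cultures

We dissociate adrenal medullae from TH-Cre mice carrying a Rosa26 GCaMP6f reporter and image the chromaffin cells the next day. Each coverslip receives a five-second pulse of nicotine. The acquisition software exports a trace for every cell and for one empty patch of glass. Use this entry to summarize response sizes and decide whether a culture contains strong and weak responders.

The usual approach subtracts background and trusts F/F0 to cancel expression. However, empty glass does not account for cellular autofluorescence, which can dominate F0 in barely labeled cells and shrink their ratios roughly sevenfold. TH-Cre can label unevenly even with a Rosa26 reporter.

1. Plot peak F/F0 against background-subtracted baseline at identical settings, because small ratios confined to dim cells point first to weak expression.
2. Compare time to peak, half-width, noise and bleaching. Noisy, fading cells with normal kinetics support that reading. Bright cells with small ratios suggest elevated resting calcium, while matching baselines or altered kinetics justify physiological tests.
3. Immunostain for GFP and tyrosine hydroxylase, and measure reporter-negative cells. These checks matter because the brightness link rests on little data and the autofluorescence explanation is untested.
4. Report counts, amplitudes and kinetics separately for high and low basal fluorescence. Pooling would mix labeling with physiology, and smaller ratios do not establish less calcium entry.
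5. Consider Sox10-Cre for more uniform labeling in future crosses. Check several animals, and verify cell identity in slices because it also labels glia.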